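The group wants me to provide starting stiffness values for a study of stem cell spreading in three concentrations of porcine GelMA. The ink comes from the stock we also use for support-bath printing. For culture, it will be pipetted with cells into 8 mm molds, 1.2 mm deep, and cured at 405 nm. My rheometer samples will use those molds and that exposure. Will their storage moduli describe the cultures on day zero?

I should first check how the cultured gels are made. When GelMA is printed into a gelatin microparticle bath, it comes out more than ten times softer than the same ink cast, and a molded test disc badly overstates its stiffness.

Here, though, the cells go into castings, with the same molds and light exposure as my test samples. Sharing a stock bottle with the printing work changes nothing. Adding stem cells also has little effect on initial stiffness, so the cast modulus describes these starting constructs.

I'll make test discs from each batch used for culture and rinse them in the same way. Then I'll measure the storage modulus between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s, with independent batches for each concentration. There is no reason to print comparison samples or apply a correction factor.

The request is for day zero, so I'll report the three cast moduli as measured and label them as the starting stiffness of the cultures.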